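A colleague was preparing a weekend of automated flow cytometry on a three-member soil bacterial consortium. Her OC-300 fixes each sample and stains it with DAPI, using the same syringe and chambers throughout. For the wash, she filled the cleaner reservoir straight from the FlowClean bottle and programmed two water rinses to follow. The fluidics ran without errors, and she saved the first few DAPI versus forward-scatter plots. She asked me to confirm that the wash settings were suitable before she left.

Replace the reservoir contents with 1% FlowClean, made from 10 mL cleaner and 990 mL ultrapure water. That was my main correction. It should reach everything the sample touches, including the cytometer connection, after each measurement, and the two ultrapure water rinses should stay.

Her choice was understandable, but full strength offers little more cell removal than water, and it can shift the very patterns she wants to follow. The likely cause is leftover protease and detergent acting on cells during staining. A tenfold dilution can do this too, and neither would trigger an instrument error.

Because 1% is a starting point established for few organisms, I suggested running each member separately, alternating with fully processed water blanks about ten times. Dividing each blank's cell concentration by that of the preceding culture and multiplying by 100 gives percent carryover. Roughly 1–4% is normal, and some species benefit little. She should not strengthen the cleaner in pursuit of 0.1%.

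Finally, clean blanks cannot show that cells are unharmed. Her plots must also agree, within replicate scatter, with manual staining and water-only washing.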